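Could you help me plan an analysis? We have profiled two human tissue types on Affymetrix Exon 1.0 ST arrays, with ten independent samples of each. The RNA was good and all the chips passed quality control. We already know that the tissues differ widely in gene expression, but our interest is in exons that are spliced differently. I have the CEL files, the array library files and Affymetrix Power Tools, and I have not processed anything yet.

The key decision is to summarize both exons and genes with RMA. You will measure splicing as SI = ΔE − ΔG, the log2 exon difference minus the log2 gene difference, so the two must respond equally to expression. The tempting alternative, PLIER exons with IterPLIER genes, tends to give larger changes at the gene level. It therefore produces false skipping in up-regulated genes and false inclusion in down-regulated genes, which filtering and stricter p-values will not cure.

1. Run `apt-probeset-summarize -a rma` on all samples with your library files, supplying core probesets with `-s`. This applies background correction, quantile normalization and median polish to perfect-match probes. Include `-a dabg` and the antigenomic background probes in this run.
2. Run `-a rma` again for genes, supplying core meta-probesets with `-m`. Both signal tables are already log2, so apply no offset or further transformation.
3. Call an exon present in a tissue if its DABG p-value is below 0.05 in at least half of that tissue's samples.
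4. Retain uniquely hybridizing exons present in either tissue, within genes that have at least half their exons present in each tissue. Consider also removing genes below your median expression.
5. Subtract gene signal from exon signal in every sample. Test these values between tissues, allowing for multiple testing. Negative SI suggests skipping and positive SI suggests inclusion.
6. Plot SI against ΔG before reading the hit list. Their correlation should be close to zero.
7. Count significant skipped and included exons separately in up-regulated and down-regulated genes. Splits between 30:70 and 70:30 are unremarkable. One near 90:10 that reverses with gene direction points to a summarization artifact.
8. Confirm candidates by RT-PCR. RMA avoids this bias, but it has not been shown to call individual events more accurately, and array calls may agree poorly with transcript sequence evidence.

If you are ever required to use PLIER, also run it with and without GC background subtraction, and distrust any signal that subtraction raises.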